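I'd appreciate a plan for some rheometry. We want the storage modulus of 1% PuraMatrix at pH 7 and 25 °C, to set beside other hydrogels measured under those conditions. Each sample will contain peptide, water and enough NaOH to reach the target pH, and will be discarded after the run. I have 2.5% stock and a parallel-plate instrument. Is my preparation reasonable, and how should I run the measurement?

Your preparation is reasonable, so neutralize as you intend. NaOH becomes a problem when the gel is to carry living cells: it increases death of rat fetal membrane stromal cells within ten minutes, and coatings for rat hearts are therefore made with acidic peptide. Your samples contain no cells to kill. You also want a property at pH 7, and leaving the peptide acidic would measure the wrong condition.

1. Sonicate the stock while it is still acidic, to lower its viscosity. Use the same treatment for every sample.
2. Calculate the stock volume as final volume × target concentration ÷ stock concentration. For 500 µL at 1%, take 200 µL, leaving 300 µL for water and base together.
3. Titrate a spare portion with dilute NaOH, mixing well and letting the reading settle after each addition. Note the amount needed to reach pH 7.
4. Prepare each measurement sample with that amount of base, making up the balance with water. Confirm the pH on a leftover portion.
5. Load the sample promptly and gently, lower the plate to a fixed gap and trim the edge. Fit a solvent trap to limit drying.
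6. Hold it at 25 °C and follow the modulus at small strain until it levels off. Loading disturbs a gel, so give every sample the same adequate rest.
7. Run a strain sweep on one sample to find the linear range. Then run frequency sweeps on fresh samples at a strain within that range.
8. Repeat with independently prepared samples, and report the storage and loss moduli along with the pH, amount of base and rest time.

Go ahead with NaOH, and compare your values with those of the other hydrogels at the same frequency.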